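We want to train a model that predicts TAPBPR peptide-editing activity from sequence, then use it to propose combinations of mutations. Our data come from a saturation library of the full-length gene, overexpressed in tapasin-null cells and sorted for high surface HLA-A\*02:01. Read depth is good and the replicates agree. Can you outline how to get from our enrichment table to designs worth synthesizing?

The usual route is to train directly on enrichment, but your labels can reward variants that cannot edit. Natively anchored TN6 rescues A2 despite losing its binding to folded MHC-I, presumably through chaperoning of nascent chains. Agreement between replicates will not remove that bias.

Obtain better labels first. Graft the luminal domain onto the HLA-G transmembrane domain, so that it traffics to the surface and rescue becomes vulnerable to TN6. Assay wild type and TN6 individually in both formats, normalizing fluorescence as (mutant − vector)/(wild type − vector). Native TN6 should remain high while grafted TN6 approaches zero. This behavior is documented for just one cell line, and if your grafted TN6 rescues, do not label the output as editing.

Then repeat the sort with the grafted library, tracking total and surface TAPBPR. Train on those scores and keep the old table as a comparator. Combine substitutions at tolerant sites that enrich preferentially in the graft. Before placing a large order, check several designs for faster peptide exchange as purified ectodomains.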